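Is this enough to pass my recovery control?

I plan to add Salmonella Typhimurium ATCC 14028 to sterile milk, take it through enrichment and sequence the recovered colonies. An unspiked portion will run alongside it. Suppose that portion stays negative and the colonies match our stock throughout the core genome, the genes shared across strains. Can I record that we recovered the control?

**Best answer:** You can. A match to ATCC 14028 is ambiguous when it comes from a patient, animal or environmental sample, because isolates of that lineage with no known laboratory link often have the same core genome as stocks. Those samples need their history checked and an independent culture.

You will have put the strain into sterile milk yourself, so its source is already known. The match is the expected result, and the negative portion supports it. Record successful recovery and pass the control.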